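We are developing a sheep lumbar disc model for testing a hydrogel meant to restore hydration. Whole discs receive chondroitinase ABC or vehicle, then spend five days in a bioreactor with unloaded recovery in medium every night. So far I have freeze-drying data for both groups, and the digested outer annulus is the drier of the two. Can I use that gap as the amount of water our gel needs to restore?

Not yet, because your target may be wetter than a healthy sheep disc. In cultured bovine discs, control outer annulus can swell enough that papain-treated tissue seems dehydrated despite being close to fresh values. Reports are mixed, and your species and enzyme may behave differently, so test for swelling in a fresh-versus-vehicle pilot and use it to choose your sample size.

Then randomly allocate discs within every sheep to enzyme, vehicle or day 0, sampling the last group before any culture. Use one washing routine and one harvest point in the loading cycle. Promptly weigh roughly 50 mg from the outer annulus, inner annulus and nucleus separately, dry to constant mass, and express the mass lost as a percentage of wet mass.

Compare each cultured group with day 0 and with the other, including sheep in the model and correcting the intervals for multiple comparisons. The deficit your gel should restore is day 0 minus enzyme. Any excess of vehicle over day 0 is water gained in culture.

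Confirm digestion by assaying glycosaminoglycan in tissue and medium, since hydration can conceal substantial matrix loss.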